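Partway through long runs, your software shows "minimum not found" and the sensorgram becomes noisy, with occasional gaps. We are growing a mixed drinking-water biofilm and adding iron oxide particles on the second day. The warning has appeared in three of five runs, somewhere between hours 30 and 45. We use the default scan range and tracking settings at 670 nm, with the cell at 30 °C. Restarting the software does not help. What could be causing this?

The likeliest cause is that biofilm growth and iron oxide have pushed the resonance to the edge of the default scan range, so the tracker keeps losing it. Open the full angular scans from just before the warning and compare them with early ones.

1. If the dip is moving off the high-angle end, widen the range, using the full range if the time resolution is acceptable. Widen or recentre any tracking window too.
2. If the dip is in range but broad and shallow, the particles and film are absorbing and scattering too much light. Try centroid tracking or a wider fit, if available, and reduce the particle dose. A longer wavelength, if fitted, usually gives a sharper dip at a lower angle.
3. If the curve jumps or distorts suddenly, suspect bubbles, which form readily when cool water warms to 30 °C. Flush the cell, then keep the feed at or slightly above cell temperature, or degas it inline.

Differences in growth and particle capture could explain why only three runs were affected. For the next one, save wide scans throughout and leave one channel without particles to separate the two effects.

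You may be able to fill the existing gaps by refitting saved curves. Where the minimum is out of range, following the dip's low-angle flank gives a qualitative trend.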